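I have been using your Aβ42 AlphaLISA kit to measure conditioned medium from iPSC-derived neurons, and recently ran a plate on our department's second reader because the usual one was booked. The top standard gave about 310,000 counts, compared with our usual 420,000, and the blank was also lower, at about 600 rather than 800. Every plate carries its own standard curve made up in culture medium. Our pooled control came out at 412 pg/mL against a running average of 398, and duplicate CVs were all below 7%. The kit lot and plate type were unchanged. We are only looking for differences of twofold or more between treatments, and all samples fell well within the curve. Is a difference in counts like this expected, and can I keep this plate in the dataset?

Yes, that difference is expected, and you can keep the plate. Alpha counts are relative units that depend on laser power, optics, detector sensitivity and temperature, so two readers rarely give the same numbers. Because your standards and samples were read together, the difference cancels when you convert to concentration.

Your own checks show that the assay performed normally:

- The top standard and blank both fell by about 25%, leaving signal to background almost unchanged, at about 517 against 525.
- The pooled control is only 3.5% above its running average, well within ordinary variation between plates and tiny beside a twofold effect.
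- Duplicate CVs below 7% show good precision, and your samples are clear of the ends of the curve, where a change in sensitivity would matter most.

Analyze the plate against its own standard curve with your usual fit, typically a four-parameter logistic with 1/Y² weighting, and combine it with the other plates as concentrations. There is no need for a correction factor or a repeat. Just record which reader you used.

You can use either instrument in future, provided it is set to the AlphaLISA protocol and the plate passes your usual criteria. If you haven't set any, a pooled control within 20% of its running mean and duplicate CVs below 15% are common choices. Where you can, keep treated samples on the same plate as their vehicle controls, so that any small plate effect applies to both.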